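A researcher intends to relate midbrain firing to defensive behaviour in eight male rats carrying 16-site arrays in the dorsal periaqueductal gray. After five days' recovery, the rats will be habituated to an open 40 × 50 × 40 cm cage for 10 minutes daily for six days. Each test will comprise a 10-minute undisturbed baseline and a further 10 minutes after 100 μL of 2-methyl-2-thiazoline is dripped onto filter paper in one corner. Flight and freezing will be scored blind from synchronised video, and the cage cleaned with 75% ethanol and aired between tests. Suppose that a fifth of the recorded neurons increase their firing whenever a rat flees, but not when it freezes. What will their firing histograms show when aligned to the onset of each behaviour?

Your odour period differs from baseline in more than odour, because someone also approaches the cage and drips liquid into it. The undisturbed baseline doesn't cancel that, and a startle could trigger an early flight. However, the disturbance lasts seconds, while 2-methyl-2-thiazoline is a potent, persistent stimulus over the ten minutes. To explain your neurons, the drip would have to account for nearly all the flights, and cells that fire whenever the rat flees would still be flight-related whatever prompted it. A water drip would help you attribute the behaviour to the odour, but it wouldn't change the expected histograms.

Flight also differs from freezing in movement, so cable and muscle artefacts won't cancel between them. To create the whole effect, these would have to pass spike sorting as plausible units. That is unlikely for well-isolated cells with stable waveforms, particularly when other neurons on the same array show no increase. Real firing could reflect vigorous running as well as defence, which limits the interpretation without altering the pattern.

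Finally, the windows before the two behaviours may not be equivalent. If a rat freezes just after fleeing, flight-related spikes will fall before freezing onset, and using that window as the reference could make a return to baseline look like inhibition. This affects only closely spaced bouts, and referencing to the undisturbed period deals with it.

You should see a clear rise in these neurons' histograms around flight onset, possibly beginning slightly before visible movement, and subsiding as the flight ends. Aligned to freezing onset, the same cells should stay near baseline with no onset peak, perhaps with a declining tail where freezing follows flight. That would support describing this fifth of the population as flight-associated neurons.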